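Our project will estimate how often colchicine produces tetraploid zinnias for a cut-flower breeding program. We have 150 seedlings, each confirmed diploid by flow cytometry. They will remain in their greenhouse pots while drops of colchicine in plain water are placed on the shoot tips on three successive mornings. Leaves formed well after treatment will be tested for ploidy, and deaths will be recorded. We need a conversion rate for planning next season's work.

The analysis will use the ordinary conversion rate. That figure can mislead when cultured explants are shaken in liquid medium with a solvent, because such handling can yield polyploids without any drug. A low yield then has to be judged against a matched solvent-only group screened for ploidy. These seedlings stay intact in pots and receive the drug in water, so that source of doubling is absent, and it is reasonable to attribute new tetraploids to colchicine.

We will classify the main shoot of each survivor as diploid, mixoploid, tetraploid or octoploid, counting each plant once. The conversion rate will be the number of tetraploids divided by the 150 seedlings treated, with a 95% binomial confidence interval and no background subtraction. Tetraploids per survivor and overall mortality will be reported alongside it.

Tetraploids will be retested on later growth before crossing, to confirm that they are stable. To size next season's batch, we will divide the number of tetraploids wanted by the conversion rate.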